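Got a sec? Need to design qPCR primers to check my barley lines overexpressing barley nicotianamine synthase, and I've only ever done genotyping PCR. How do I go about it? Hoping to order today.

Put your construct's coding sequence into NCBI Primer-BLAST, with barley as the organism. Ask for an 80 to 150 bp product, primers of 18 to 24 bases, a Tm near 60 °C and 40 to 60% GC. Barley has several similar NAS genes, so choose primers whose 3′ ends mismatch the others. That pair measures native plus transgene expression.

Order two such pairs, plus a transgene-specific pair with one primer in the transcribed part of the terminator, and published pairs for two barley references, such as GAPDH and actin. Standard desalted oligos are fine.

NAS genes generally lack introns, so use DNase and no-RT controls. When the primers arrive, check for one melt peak and 90 to 110% efficiency. Keep iron supply uniform, because deficiency induces native NAS.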